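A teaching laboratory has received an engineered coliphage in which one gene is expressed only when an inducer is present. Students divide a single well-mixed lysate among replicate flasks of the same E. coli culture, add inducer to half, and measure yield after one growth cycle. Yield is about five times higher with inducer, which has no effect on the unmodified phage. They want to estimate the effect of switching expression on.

Write each log yield as a baseline plus an expression effect, a genetic background effect and noise. Subtracting group means leaves the expression effect, any background difference and averaged noise. With separately grown mutant and repaired stocks, that background difference can be substantial and survives replication, so both genomes need sequencing. Here, every flask received the same lysate for one cycle, so the background is shared and its term cancels. The usual calculation is therefore right. Subtract the mean uninduced log yield from the mean induced log yield, compute a confidence interval across flasks, and back-transform to a fold change.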